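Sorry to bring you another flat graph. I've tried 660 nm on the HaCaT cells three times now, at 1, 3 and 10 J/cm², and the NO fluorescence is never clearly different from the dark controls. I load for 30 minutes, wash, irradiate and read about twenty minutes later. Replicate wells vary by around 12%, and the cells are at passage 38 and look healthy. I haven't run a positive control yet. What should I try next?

Run the positive control next, because you don't yet know that the assay can see NO. Assuming you use DAF-FM diacetate, I'd do this:

1. Load at 5 µM in serum-free, phenol red-free buffer, wash, and allow 20 minutes for de-esterification. Add fresh DEA NONOate at 10 and 100 µM, alongside vehicle and unstained wells. Keep the donor stock in cold 10 mM NaOH until use.
2. Expect a clear rise within 30 minutes. If there is none, try fresh dye and check the gain and filters (about 495/515 nm).
3. If the donor works, tackle the noise, since 12% scatter could easily hide a 10 to 20% effect. Read each well before irradiation and normalize to that baseline. Use six to eight wells per condition, avoid the edges, and keep shams at the same temperature.
4. Check what the cells sit in during exposure. Without fuel, as in plain PBS, the light response can vanish even if the donor works. This may vary by cell type, so run your buffer with and without 8 mM sodium pyruvate, each with its own shams. Don't assume glucose substitutes.
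5. Read immediately after exposure and every five minutes for an hour. The product accumulates, but leakage and rising background can obscure an early burst.

The first plate can cover all of this at 3 and 10 J/cm². Passage 38 is low on my list of suspects.

If the donor responds and light still does nothing over three tighter runs with pyruvate, verify irradiance at the cells and try an overnight preload with 10 to 50 µM nitrite, a possible source of light-released NO. Beyond that, I'd accept no detectable effect under these conditions.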